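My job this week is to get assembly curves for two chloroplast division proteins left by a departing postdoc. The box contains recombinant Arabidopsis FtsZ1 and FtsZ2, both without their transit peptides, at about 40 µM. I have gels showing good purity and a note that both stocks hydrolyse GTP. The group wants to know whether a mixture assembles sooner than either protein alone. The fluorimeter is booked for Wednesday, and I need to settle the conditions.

The usual approach is to add GTP in a near-neutral buffer and follow light scattering. Its weakness is that aggregates scatter too. That matters greatly for Physcomitrella FtsZ1-2 and FtsZ2-1, which aggregate at neutral pH or higher salt and are better assayed in sodium-free glycine at pH 10. My proteins are from Arabidopsis, however, and those work in conventional buffers. I will go ahead with the standard assay.

First, I will make and filter 50 mM HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂, and prepare a neutralized GTP stock.

Second, I will thaw the proteins on ice, give them a routine clearing spin in the cold, and measure the concentrations again so that my dilutions are accurate.

Third, I will set up FtsZ1 at 5 µM, FtsZ2 at 5 µM, and a mixture with 2.5 µM of each. Total protein has to match, because a more concentrated sample could assemble sooner for that reason alone. I will also equalize the amount of storage buffer carried into each cuvette.

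Fourth, I will equilibrate each sample at 25 °C with excitation and emission at 350 nm. After two minutes of baseline, I will add GTP to 1 mM, mix gently, and record for twenty minutes, or longer if the signal is still climbing.

Fifth, I will run matching GDP controls and a protein-free blank, with three repeats of everything at the same settings. I will negatively stain a sample of each reaction to see the polymers.

Finally, I will subtract the baselines and estimate each lag from where the tangent to the steepest rise crosses zero. Bundling affects signal height, so timing is the better answer to the group's question. If the mixture consistently starts before both single proteins, I will report that it assembles sooner under these conditions.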